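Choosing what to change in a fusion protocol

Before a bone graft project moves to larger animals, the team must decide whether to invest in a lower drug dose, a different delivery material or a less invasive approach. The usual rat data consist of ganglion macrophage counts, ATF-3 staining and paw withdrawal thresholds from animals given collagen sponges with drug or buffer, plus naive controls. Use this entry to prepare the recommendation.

1. Obtain a matched, implant-free surgical group before ranking the options. Equal counts with drug and buffer seem to implicate the operation, yet a buffered sponge can itself pull macrophages into nearby ganglia and nerves, probably from a distance.

2. Do not choose the surgical option on the strength of ATF-3. That marker can be just as high without an implant, even though fewer macrophages collect.

3. Split up the day 7 ED1-positive counts per area, in both ganglion and nerve, because each difference points to a different investment. Surgery alone minus naive concerns the approach. Buffer sponge minus surgery alone concerns the material and its buffer. Drug sponge minus buffer sponge concerns the dose.

4. Favor changing the component whose effect coincides with pain or inflammatory gene expression. Macrophages that appear after sensitivity resolves may be doing cleanup or repair.

5. Confirm the effect with your own product before replacing it, since the evidence base is small. Include a saline-soaked sponge, because an acidic buffer could be responsible.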